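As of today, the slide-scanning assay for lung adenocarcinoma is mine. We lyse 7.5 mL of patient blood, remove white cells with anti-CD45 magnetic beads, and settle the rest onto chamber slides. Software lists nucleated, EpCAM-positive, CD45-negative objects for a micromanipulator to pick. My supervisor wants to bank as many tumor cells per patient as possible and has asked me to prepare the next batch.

This workflow rejects CD45 twice, at the magnet and in the software. Some circulating tumor cells carry CD45, possibly from leukocyte vesicles, and rescanning cannot recover anything left on the beads. I will therefore drop the depletion first and accept more slides.

I will stain fresh samples for viability, nuclei, EpCAM and CD45, with CD3, CD14, CD16, CD19, CD20 and CD56 together in a separate lineage channel. The scanner should list every live, nucleated, EpCAM-positive cell, including small ones. Fluorescence-minus-one controls and an equal volume of healthy blood will establish thresholds and background.

I will bank lineage-negative cells in two groups according to CD45. Lineage-positive candidates form a third, since tumor cells sometimes bear CD3, CD14 or CD16 too. Before accepting or rejecting those, I will inspect their images and ideally compare copy-number profiles with the patient's leukocytes, which should be flat. Every double-positive object needs checking for an attached white cell.

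Genomic support for these extra groups is limited, so I will pick spares for sequencing and report each yield separately.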